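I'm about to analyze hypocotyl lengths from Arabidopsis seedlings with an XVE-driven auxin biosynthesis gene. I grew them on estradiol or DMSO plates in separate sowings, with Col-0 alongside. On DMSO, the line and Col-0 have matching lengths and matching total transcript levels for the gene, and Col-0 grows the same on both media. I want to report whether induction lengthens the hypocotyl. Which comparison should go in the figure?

Induced versus vehicle is the standard comparison, and its weakness is that a leaky construct can produce the phenotype in the controls, hiding the gene's effect. Your DMSO seedlings match Col-0 in both expression and length, so that weakness does not affect you. Go ahead with it.

Average the seedling lengths within each plate, then compare estradiol with DMSO within your line, treating sowing as a block. Plot the difference with its confidence interval, and mention the matching Col-0 baseline in the legend. A clear increase supports elongation caused by induction.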